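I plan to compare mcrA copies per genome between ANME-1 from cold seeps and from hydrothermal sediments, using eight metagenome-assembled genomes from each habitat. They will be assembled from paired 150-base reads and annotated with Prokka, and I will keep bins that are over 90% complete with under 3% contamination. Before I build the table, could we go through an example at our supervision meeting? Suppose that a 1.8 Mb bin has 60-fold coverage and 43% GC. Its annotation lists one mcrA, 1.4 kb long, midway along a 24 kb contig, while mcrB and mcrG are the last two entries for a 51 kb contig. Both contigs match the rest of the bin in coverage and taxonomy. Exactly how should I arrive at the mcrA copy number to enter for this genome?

My first thought is to enter one, but Prokka counts assembled genes, and assembly from 150-base reads can merge near-identical copies of a 1.4 kb gene.

Does anything here suggest that? In ANME-1, I expect mcrA directly after mcrB and mcrG. Yet those two end one contig's annotation, while the only mcrA sits deep inside another. A simple break in one operon should leave mcrA near a contig end, so that explanation fits poorly.

Could either contig be foreign? Matching coverage and taxonomy argue against it. Could the quality thresholds exclude a missing copy? They can't, because they score a set of marker genes and need not register a collapsed duplicate. Nor does normal contig coverage help, since doubled depth over 1.4 kb would raise the mean only to 60 × (24 + 1.4)/24 = 63.5.

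That leaves a truly split operon, a misjoin, or two similar copies, with the assembly breaking where the second should follow mcrG. The reads can distinguish these, and it matters because differences in collapse could masquerade as a habitat effect.

I would therefore map the reads back to the whole assembly, retaining multiply mapping reads but counting each once, and divide median mcrA depth by that of the bin's single-copy genes. One copy predicts about 60/60 = 1, and two predict about 120/60 = 2. I would then inspect the sequence beyond mcrG for an unannotated mcrA fragment, and see whether read pairs connect mcrA both to mcrG and to its neighbours on the 24 kb contig.

Enter two, marked as inferred, if depth is doubled and both contexts are supported. Enter one if depth is normal with a single context, and unresolved if the evidence conflicts. I lean towards two with moderate confidence, and would apply the same rule to all sixteen genomes.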